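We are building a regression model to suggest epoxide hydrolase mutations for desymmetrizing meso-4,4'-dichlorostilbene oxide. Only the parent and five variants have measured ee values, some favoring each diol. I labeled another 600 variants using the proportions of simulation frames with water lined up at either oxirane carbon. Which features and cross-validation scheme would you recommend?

A model trained now could pass cross-validation and still recommend enzymes that make the wrong diol. Your labels are near-attack conformation ratios, whose sign can be a coin toss when the attacked carbons carry aryl rings. Simulated water stops short of the distance where crowding and conjugation appear to settle the outcome.

Replace the labels first, accepting that you will have far fewer.

1. Cut clusters of 300–350 atoms for your six measured enzymes, covering substrate, water, catalytic residues and pocket lining. Cap severed bonds and fix selected boundary atoms.
2. Optimize the reactant and both ring-opening transition states with B3LYP-D3(BJ)/6-31G(d,p).
3. Add zero-point and SMD solvation corrections (dielectric constant 4) from that level to 6-311+G(2d,2p) single-point energies.
4. Use ΔΔE = E(unwanted) − E(wanted) as the label, and compare with experiment through ee ≈ tanh(ΔΔE/2RT).

Support for these calculations is narrow and retrospective, so insist that they recover your measured reversals. Then label a diverse set chosen without reference to the old scores. Expect errors of several kJ/mol, and do not train the model to distinguish smaller differences.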